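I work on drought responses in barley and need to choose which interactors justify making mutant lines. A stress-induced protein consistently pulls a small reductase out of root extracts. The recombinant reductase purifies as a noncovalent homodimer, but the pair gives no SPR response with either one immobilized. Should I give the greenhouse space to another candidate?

Test the reductase monomer first. Extracts may contain free subunits whose binding site is buried in the purified dimer, whichever partner you immobilize.

Amine-couple the reductase lightly. Apply 10 mM glycine for 30 to 60 seconds, working from pH 3 toward 2, until the immobilized signal in running buffer halves. Then inject your bait series again.

Keep the hit if binding is specific and concentration-dependent, and accept a negative only if the signal halved. Evidence for this rescue is thin, so check stickiness with unrelated analytes and an unrelated acid-treated protein.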